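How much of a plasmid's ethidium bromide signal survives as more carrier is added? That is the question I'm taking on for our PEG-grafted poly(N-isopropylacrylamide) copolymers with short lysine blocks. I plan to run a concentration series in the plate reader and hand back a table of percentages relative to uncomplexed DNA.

A rushed table might claim too much condensation. These polymers alone can weaken ethidium fluorescence by a quarter or so, so subtracting plain dye may remove too much. I'll read DNA-free polymer with dye at each concentration, beside plain dye and free DNA with dye. If the shift is negligible against both the net free-DNA signal and what survives, plain dye will do. Otherwise, accepting that improved accuracy has yet to be demonstrated, I'll subtract each sample's own polymer blank and divide by free DNA minus plain dye.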